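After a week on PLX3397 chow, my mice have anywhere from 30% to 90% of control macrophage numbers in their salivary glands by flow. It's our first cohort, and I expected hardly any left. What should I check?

My first suspect is uneven or insufficient drug intake, given that spread. Check the concentration on the diet label: about 275 to 290 mg/kg often gives partial depletion in a week, whereas 600 mg/kg generally works faster. Mice may also avoid unfamiliar chow, so look at body weights and whether poor depletion tracks with cage or sex. Confirm storage and expiry, remove all other food, and weigh the hopper, expecting roughly 3 to 4 g eaten per mouse daily. A few days on the matching control diet beforehand helps acceptance.

Next, check the measurement, which you can do today with your existing files. Gate live CD45+ CD64+ F4/80+ cells and, if your panel allows, exclude Siglec-F+ eosinophils and Ly6C-high monocytes, which can survive treatment and fill a loose gate. Many salivary macrophages are CD11c+ MHCII+ and low for CD11b, so a conventional gate can miss the very cells you depleted. Use counting beads and report cells per milligram, because macrophages make up so much of the CD45+ population that percentages understate their loss. If controls also vary widely, suspect digestion or dissection. Take the same gland each time, remove adjacent lymph nodes and compare within sex.

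The third possibility is that a week is too short for this tissue. The near-complete depletion often quoted comes largely from microglia and doesn't necessarily carry over. Keep mice on the drug right up to harvest, since repopulation starts within days.

The quickest way to separate these is Iba1 staining of gland and brain from the same mice, if you saved tissue. Poor depletion in both suggests exposure, an empty gland with high flow counts suggests gating, and a depleted brain with a populated gland suggests tissue resistance.

For the next cohort, I would compare 7 and 14 days at 600 mg/kg against control chow, with four mice per group. If intake remains erratic, use daily gavage at around 50 mg/kg, or switch to anti-CSF1R antibody.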